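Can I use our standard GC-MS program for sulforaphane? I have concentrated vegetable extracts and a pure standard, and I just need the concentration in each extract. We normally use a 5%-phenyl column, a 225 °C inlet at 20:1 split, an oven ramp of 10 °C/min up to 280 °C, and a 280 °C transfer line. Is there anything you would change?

Change the oven so that it stays at 150 °C until sulforaphane has eluted, and bake out afterward. Your inlet should lose under 1% and your transfer line is fine, but minutes in a hot column can convert sulforaphane to 3-butenyl isothiocyanate. Looking only at that product's normal early peak won't reveal this. Plot m/z 113 for the full run of your standard and look for a broad hump just ahead of sulforaphane. How much any given ramp loses is poorly established, so try yours against the hold, comparing humps and internal standard response ratios.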